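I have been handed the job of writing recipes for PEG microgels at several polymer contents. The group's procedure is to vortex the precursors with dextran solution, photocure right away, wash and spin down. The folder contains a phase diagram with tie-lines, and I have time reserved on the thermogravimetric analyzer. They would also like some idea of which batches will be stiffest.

A quick table of PEG-rich endpoints could promise differences that never materialize, or even rank my batches wrongly. Those are equilibrium values, and vortexing seems to partly merge the phase compositions before the gel sets.

My main variable must therefore be total PEG. I will try 2.2, 3.5 and 5.3 wt%, spaced widely because pellets respond less than proportionally. Each needs enough dextran to stay safely two-phase and mostly dextran-rich. I must cure every tube promptly, or long standing will push its polymer content up.

After identical washing, swelling and packing, I will divide the mass lost around 350–425 °C by wet mass. Then I can fit a line with an intercept against total PEG and read off recipes within that range.

For stiffness, I need the dextran-rich to PEG-rich volume ratio as a second predictor, since larger ratios tend to give softer particles.

This rests on little evidence, so I will repeat one PEG level on another tie-line. If those pellets follow their endpoints, our process may be nearer equilibrium.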